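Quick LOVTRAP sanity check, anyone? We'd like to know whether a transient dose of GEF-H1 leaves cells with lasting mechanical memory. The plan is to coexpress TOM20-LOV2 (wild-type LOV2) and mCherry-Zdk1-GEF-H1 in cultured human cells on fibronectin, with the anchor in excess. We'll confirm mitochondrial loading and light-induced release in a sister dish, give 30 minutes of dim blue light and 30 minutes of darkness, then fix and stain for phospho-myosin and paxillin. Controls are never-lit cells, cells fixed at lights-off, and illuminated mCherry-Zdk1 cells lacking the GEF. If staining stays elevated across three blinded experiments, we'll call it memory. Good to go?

Wild-type LOV2 returns to its dark state within a few minutes, so 30 minutes of darkness is ample for the anchor to reset. Excess anchor should limit dark leak, and the never-lit cells account for what remains. Illuminated mCherry-Zdk1 cells cover the effects of blue light itself, while the lights-off sample establishes that the stimulus worked.

Calling the result memory, however, requires that the dose actually ends, and a reset anchor can only recapture cargo that is free to reach it. GEF-H1 has binding partners of its own, notably microtubules. During half an hour of release, some could settle onto those sites and return to mitochondria much more slowly than the photocycle suggests. Microtubule-bound GEF-H1 is largely inhibited, but it could act as a reservoir that keeps supplying active GEF as microtubules turn over. Phospho-myosin and paxillin would then stay elevated because RhoA was still being stimulated.

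That is a risk rather than a certainty, but nothing in the plan distinguishes it from memory. The sister dish confirms loading and release without confirming return, and the construct lacking GEF-H1 cannot be retained in the same way. Three blinded experiments would simply reproduce the ambiguity.

Before running the series, take the existing sister dish through the full 30 minutes of light and 30 minutes of darkness, imaging only mCherry during recovery. Compare mitochondrial and off-mitochondrial signal with each cell's starting values. If both return to baseline within the first few minutes, proceed as written and describe elevated staining as memory on that half-hour timescale. If the GEF lingers, start the dark interval from the time recapture is complete. If it never fully returns, switch to a microtubule-binding-deficient GEF-H1 that does before making the claim.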